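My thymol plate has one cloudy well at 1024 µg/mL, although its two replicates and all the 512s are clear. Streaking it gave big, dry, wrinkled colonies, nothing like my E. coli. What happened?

Most likely a stray Bacillus got into that well. Big, dry, wrinkled colonies are typical, and its spores are common in dust and survive alcohol wiping. Growth at 1024 µg/mL is a little surprising, so that well may also have been underdosed, or thymol may have clouded it while surviving spores grew on your streak.

Either way, it isn't evidence of resistant E. coli. Record the well as contaminated and exclude it. Provided your controls behaved, read the MIC from the two clean replicates, and repeat that series if you need three.

A Gram stain showing large Gram-positive rods would support the identification. If it recurs, incubate some uninoculated broth, plate the thymol stock and inoculum, and replace whichever carries it, using fresh tips and reservoirs too.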